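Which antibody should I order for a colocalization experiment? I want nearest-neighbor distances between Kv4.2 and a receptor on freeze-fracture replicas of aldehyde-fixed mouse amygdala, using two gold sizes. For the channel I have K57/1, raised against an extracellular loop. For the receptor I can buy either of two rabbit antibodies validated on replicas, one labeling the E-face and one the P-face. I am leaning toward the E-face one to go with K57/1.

Order the P-face antibody. In fixed rodent amygdala, K57/1 labels the protoplasmic face even though its immunogen is extracellular. An E-face partner would put your two gold sizes on different leaflets, making the proteins look segregated and requiring matched complementary replicas to relate them. Because the evidence for K57/1's behavior is sparse, first label a replica with it alone and inspect both faces. Check that the signal matches a C-terminal Kv4.2 antibody and is absent from knockout tissue. Then measure your distances on double-labeled P-faces.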